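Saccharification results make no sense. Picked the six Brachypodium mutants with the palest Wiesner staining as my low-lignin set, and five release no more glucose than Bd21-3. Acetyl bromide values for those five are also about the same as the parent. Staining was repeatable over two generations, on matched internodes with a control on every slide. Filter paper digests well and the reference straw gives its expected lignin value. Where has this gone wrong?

Most likely nothing failed at the bench, and the problem is treating pale Wiesner staining as low lignin. The stain mainly detects cinnamaldehyde end groups, which are a small part of the polymer, so a plant can stain weakly with a normal amount of lignin. Your controls work, and the acetyl bromide and glucose results agree. Those five probably have a heritable reduction in stainable aldehydes that doesn't improve digestion under your conditions.

The other reasonable possibility is a local reduction in lignin, such as in the interfascicular fibres, that gets diluted when you grind whole stems. Your existing images show where to look, but even paleness confined to one tissue could reflect either amount or composition. Compare lignin autofluorescence in unstained mutant and Bd21-3 sections, exciting at 405 nm and collecting at 420 to 530 nm with identical settings. Normal fluorescence in the pale tissue suggests altered composition, while loss of both signals supports less lignin. This is only a guide, since ferulate in grass walls also fluoresces. If your powder included sheaths or other internodes, repeat acetyl bromide on the internode you stained.

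To find out what has changed, use thioacidolysis for monomer composition, or 2D NMR through a collaborator for a better view of the aldehydes. Measure alkali-released ferulate and p-coumarate too, since these matter in grass walls. Before dropping the five, compare digestion with and without a mild alkaline pretreatment, sampling at about 4, 24 and 72 hours. Some compositional changes only help after alkali, and a harsh pretreatment or a single late reading can hide differences.

If you want low-lignin lines, rescreen the wider collection by acetyl bromide on destarched, extractive-free walls from senesced stems, with at least three biological replicates, and confirm hits by Klason. If the goal is more glucose, screen directly by saccharification. Include normal and dark stainers either way, because CAD-deficient plants accumulate aldehydes and can stain strongly while digesting better. Meanwhile, the sixth mutant is your best lead, provided its extra glucose holds up in an independent batch.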